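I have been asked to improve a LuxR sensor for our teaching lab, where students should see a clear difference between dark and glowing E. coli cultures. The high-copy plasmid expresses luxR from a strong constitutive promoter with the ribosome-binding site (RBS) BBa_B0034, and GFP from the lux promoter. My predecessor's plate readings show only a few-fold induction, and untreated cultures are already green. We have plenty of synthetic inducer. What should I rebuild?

My instinct is to boost GFP, but that would brighten both tubes. This design probably makes far too much LuxR. Surplus activator fires without ligand and can depress induced output, perhaps by diverting resources. Cutting its translation a hundredfold could therefore make the dark tube darker and the bright tube brighter. The first cost is a higher half-maximal concentration (EC50), which we can afford.

I will check that deleting luxR removes the glow. If so, my first build gets BBa_B0033, nominally 1% of the present RBS. I will compare it with the original and a still weaker version using an inefficient start codon, leaving GFP translation strong.

Each needs a full dose response in background-corrected fluorescence per optical density, fitted for baseline, plateau, EC50 and Hill coefficient h. I want the best induced-to-baseline ratio at the classroom dose, provided that dose exceeds EC50 × 19^(1/h) and the baseline is distinguishable from autofluorescence. The evidence comes from the relative BjaR, so these curves must show whether LuxR follows suit.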